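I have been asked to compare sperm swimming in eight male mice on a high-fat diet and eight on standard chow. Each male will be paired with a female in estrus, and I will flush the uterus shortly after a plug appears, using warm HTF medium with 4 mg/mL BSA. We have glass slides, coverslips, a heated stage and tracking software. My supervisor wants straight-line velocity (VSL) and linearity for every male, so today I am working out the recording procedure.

Freshly ejaculated mouse sperm stick to glass by their heads, even with BSA present. I should be prepared for roughly three quarters to attach at least intermittently. The usual reliance on albumin comes from epididymal sperm, which rarely stick.

A tethered cell keeps beating, so the software may call it motile while it goes nowhere. If a fraction f stays attached, mean VSL is about (1 − f) times the free value. A diet that changed only stickiness would appear to change swimming. Deleting those tracks could leave an unrepresentative minority. Waiting fails too, since many remain stuck after two hours in capacitating medium, and those that escape tend to be hyperactivated.

What I need most is a nonadhesive surface, tested on fresh ejaculates.

1. I will dip warm, clean slides and coverslips in molten 0.5–1% agarose in water, drain them and dry them to a thin film.
2. I will assemble chambers with coated faces inward and spacers of about 100 µm, rehydrate them with medium at 37°C and drain the excess.
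3. This recipe comes from general practice and needs validation, so I will split a fresh uterine flush between coated and bare chambers. Epididymal sperm would pass on either surface.
4. From the videos, I will score motile cells as free, intermittently attached or continuously attached, watching for fixed heads with beating tails.
5. I want about 10% attachment or less, with undiminished beating. Otherwise I will look for gaps in the film or try poly-HEMA.
6. I will film every sample at the same short interval after mating and collection.
7. I will calculate VSL and linearity (VSL divided by curvilinear velocity) from tracks without attachment and report each male's attached fraction. If that differs between diets, I will check whether including attached tracks changes my conclusion.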